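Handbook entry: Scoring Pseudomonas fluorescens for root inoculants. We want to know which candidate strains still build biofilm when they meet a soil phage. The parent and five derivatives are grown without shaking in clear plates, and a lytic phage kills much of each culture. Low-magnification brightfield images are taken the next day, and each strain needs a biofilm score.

After lysis, cells lacking matrix can form large aggregates that a threshold counts as biofilm.

1. Grow a matrix-null strain with phage, because uninfected controls may never show these objects.
2. Compare its objects with parental colonies. If they are distinctly larger, set a maximum area between the two, since counting them would flatter poor producers. If sizes overlap, stain for matrix.
3. Apply that limit to every well, and confirm that fresh infected null wells score near zero.

Evidence across species is thin, so filter only if your null forms aggregates.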